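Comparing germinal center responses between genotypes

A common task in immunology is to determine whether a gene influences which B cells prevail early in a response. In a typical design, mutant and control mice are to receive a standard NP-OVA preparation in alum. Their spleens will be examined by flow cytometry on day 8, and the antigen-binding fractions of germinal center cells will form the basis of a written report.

The sensitivity of this design depends on hapten loading. Preparations near NP19 reduce OVA binders to under about 2% of germinal center B cells, which can conceal a mutation that heightens dominance. Germline Nr4a1 deficiency is an example: it is inapparent with NP19-OVA, yet increases the NP bias seen with NP9-OVA and the OVA bias seen with NP3-OVA.

Estimate nominal loading as (A430/4230)/(A280/30590) after removing free hapten. Immunize separate groups with approximately NP3 and NP9, stain with NP-PE and OVA tetramers, and tabulate each animal's two frequencies, their ratio and germinal center size.

Where the mutant moves toward the favored specificity under both conjugates, a report can safely say that "the results support enhanced dominance on day 8." Writing that "the gene acts within B cells" would overreach for a germline mutant. Likewise, avidity may be named as the likeliest reason dense conjugates favor NP, with obscured carrier epitopes a possible contributor, but "avidity causes the exclusion" claims too much.

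A negative result obtained with almost no OVA binders should be reported as inconclusive and repeated at lower loading.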